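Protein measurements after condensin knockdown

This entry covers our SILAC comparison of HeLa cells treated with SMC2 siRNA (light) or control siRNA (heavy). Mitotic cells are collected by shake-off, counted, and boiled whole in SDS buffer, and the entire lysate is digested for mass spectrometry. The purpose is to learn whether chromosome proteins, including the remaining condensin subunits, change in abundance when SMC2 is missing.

1. Mix equal cell numbers before lysis, so that both labels share handling losses. Separate isolation and DNA matching are needed when weakened chromosomes are preferentially lost during purification. This assay dissolves whole cells, so chromosome strength cannot affect recovery.
2. Digest and measure the mixture as one sample to keep later errors shared.
3. Calculate log2(light/heavy) and subtract the median across proteins, which corrects unequal loading when most proteins are unchanged.
4. Report reproducible shifts as changes in cellular abundance, because whole lysates do not measure chromosome binding.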